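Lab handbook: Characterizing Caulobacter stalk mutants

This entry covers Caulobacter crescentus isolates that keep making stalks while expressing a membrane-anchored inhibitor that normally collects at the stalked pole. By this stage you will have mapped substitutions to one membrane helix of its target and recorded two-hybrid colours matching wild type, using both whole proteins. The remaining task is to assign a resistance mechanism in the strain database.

Image the inhibitor in each mutant before assigning a mechanism, because whole-protein colour can persist after recruitment fails.

1. Install the allele at its native locus, so wild-type target cannot mask a defect.
2. Score the fraction of independently marked poles carrying fluorescent inhibitor. Check fusion integrity and abundance, since degradation mimics delocalization.
3. Retest binding with a stable segment that localizes alone, if available, beside the whole inhibitor. It may reveal weakened interaction.
4. Favour impaired recruitment if localization and segment binding both fall. Precedent is limited, so confirm by co-immunoprecipitation.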